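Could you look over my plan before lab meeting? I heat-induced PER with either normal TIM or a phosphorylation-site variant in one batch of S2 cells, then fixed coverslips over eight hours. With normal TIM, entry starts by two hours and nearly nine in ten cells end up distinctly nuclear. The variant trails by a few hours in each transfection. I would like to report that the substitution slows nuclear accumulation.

Go ahead with the direct comparison. When wild-type entry is sluggish and partial, the subline may be short of importin α1, and I would test adding the full-length protein before judging variants. Your control enters early and almost completely, so these cells have ample import capacity.

Code the slides and score at least 100 cells per condition, counting uniform cells separately from nuclear ones. Plot onset and plateau for each transfection. If the gap survives blind scoring, report slower accumulation in S2 cells. Save claims about the clock for pacemaker neurons.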